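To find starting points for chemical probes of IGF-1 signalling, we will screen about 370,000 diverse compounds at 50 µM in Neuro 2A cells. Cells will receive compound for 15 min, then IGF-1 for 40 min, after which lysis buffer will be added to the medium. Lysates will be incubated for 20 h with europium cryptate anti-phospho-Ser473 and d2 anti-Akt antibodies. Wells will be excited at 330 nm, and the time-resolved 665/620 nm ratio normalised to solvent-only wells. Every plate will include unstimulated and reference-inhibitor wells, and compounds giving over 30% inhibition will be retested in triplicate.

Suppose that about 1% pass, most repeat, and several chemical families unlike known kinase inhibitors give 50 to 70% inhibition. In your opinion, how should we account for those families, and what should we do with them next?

Because lysis buffer is added directly to the medium, every compound is still present at tens of micromolar when the plate is read. Could these families be changing the light instead of the phosphorylation? Simple absorption at 330 nm dims both channels and largely cancels in the ratio, and time gating removes most ordinary fluorescence. However, a compound that raises the 620 nm donor signal, or affects the two channels unequally, changes the ratio directly. Doubling the denominator alone would halve it.

This could easily matter here. A 1% hit rate is about 3,700 compounds, so even rare interference could supply whole families. Related structures share optical properties, and those effects repeat faithfully in triplicate. The unstimulated and reference wells contain no library compound and cannot reveal them.

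First, examine the raw channels. True inhibition should lower 665 nm emission with 620 nm steady or slightly higher, whereas a large donor shift suggests interference. Then add each compound to lysate from untreated, IGF-1-stimulated cells and run the same 20 h detection. Any apparent inhibition there arises after signalling has ended. Finally, test representatives of each family in dose response by western blot for phospho-Ser473 and total Akt.

For now, treat these families as unconfirmed, with assay interference a leading explanation. Advance only those that are inactive when added after lysis and lower phosphorylation on the blot.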